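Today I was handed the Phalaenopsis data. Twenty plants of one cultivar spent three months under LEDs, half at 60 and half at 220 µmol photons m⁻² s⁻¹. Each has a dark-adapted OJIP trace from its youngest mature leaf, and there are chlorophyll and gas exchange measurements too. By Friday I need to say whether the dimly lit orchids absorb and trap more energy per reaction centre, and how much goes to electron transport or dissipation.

The first few hundred microseconds of a transient reflect both trapping and the sharing of excitation among PSII units. Sharing makes the rise sigmoidal, and the standard JIP-test misreads that slow start as weaker trapping. My dim plants may be better connected, which could shift the ratio between groups by a few tens of percent and even invert it.

I therefore need a curvature constant for every leaf. Using fluorescence at 50, 100 and 300 µs, FJ at 2 ms and the peak Fm, I will make columns for W = (F100 − F50)/(FJ − F50), WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5) and VJ = (FJ − F50)/(Fm − F50). These give C = (WE − W)/[VJ × W × (1 − WE)].

After checking odd values against the raw traces, I will scale each leaf's four standard fluxes, also based on F50, by its 1 + C. Both sets get the same statistics and appear side by side. Evidence for the correction is thin, so I will label changed conclusions as model-dependent and compare them with our chlorophyll and CO₂ gain per absorbed photon.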